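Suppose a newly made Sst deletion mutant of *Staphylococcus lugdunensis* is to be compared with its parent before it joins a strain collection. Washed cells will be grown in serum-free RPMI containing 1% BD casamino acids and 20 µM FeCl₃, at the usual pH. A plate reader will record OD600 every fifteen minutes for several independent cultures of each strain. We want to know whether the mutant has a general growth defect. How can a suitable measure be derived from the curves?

A hasty reading would put any slowness in the mutant down to missing iron uptake, and so excuse a real defect. That explanation belongs to serum-free RPMI with casamino acids and no iron supplement, where the parent gets iron through Sst without added ligand and the mutant often fails. These cultures contain 20 µM FeCl₃. Added iron restores the mutant's growth, whatever carries the background supply, so an ordinary growth comparison answers the question and no serum is needed.

Begin with how the readings arise. During exponential growth, biomass N increases in proportion to itself:

dN/dt = μN, so N(t) = N₀ exp(μt).

Within the reader's linear range, the signal is a medium blank b plus a term proportional to biomass:

OD(t) = b + kN(t).

Subtracting the blank and taking logarithms gives:

ln[OD(t) − b] = ln(kN₀) + μt.

The inoculum affects only the intercept. The slope is the growth rate, and the procedure follows from that.

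1. Start both strains at matched densities, with cell-free wells of the same medium to measure b.
2. Subtract b and plot the logarithm of each corrected curve against time.
3. Fit a line to the straight portion, above the noise and before growth slows, using the same OD window for both strains.
4. Take the slope as μ. The doubling time is ln(2)/μ.
5. Average technical wells within each independent culture, then calculate the ratio of mean mutant μ to mean parent μ, with a confidence interval based on the independent cultures.
6. Compare lag times and final densities too, since a defect can affect these while sparing the slope.

If the mutant is reproducibly worse, look for a defect other than iron uptake before depositing it. If the strains agree within the margin you set beforehand, deposit the mutant as growing normally in this medium.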